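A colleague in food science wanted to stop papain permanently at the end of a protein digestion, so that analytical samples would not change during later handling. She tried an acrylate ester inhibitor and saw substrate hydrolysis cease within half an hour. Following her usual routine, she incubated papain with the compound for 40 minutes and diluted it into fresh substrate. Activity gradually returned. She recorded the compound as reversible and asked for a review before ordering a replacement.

Her record should read "mechanism undetermined after a 40-minute preincubation". Hydrolysis stops as soon as papain is tied up in a complex, even one that can still separate. A weak Michael acceptor may convert that complex into a permanent adduct only over several hours, and the inhibition curve cannot show this.

The repeat should therefore compare a 1-hour with a 12-hour preincubation, starting with 100 nM papain and 500 nM compound. She should hold vehicle-treated papain for each period, since proteases lose activity on standing, and carry established reversible and irreversible inhibitors through both.

Each mixture is then diluted 100-fold into substrate at around five times Km. Curved product traces are fitted to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, in which the rate moves from vᵢ to a final vₛ with rate constant k. Recovery, R, is vₛ divided by the rate of the equally aged vehicle sample.

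Her original label holds, for the period tested, only if R is substantial and similar at both times. A fall towards zero points provisionally to slow irreversible inactivation, while negligible recovery throughout would mean irreversibility on that timescale. If the decline is unfinished, she should sample further times and plot ln R against preincubation time. Under first-order loss, the slope estimates how long treatment must last. That may be too long for a convenient stop reagent, but she would then know why.

Poor recovery also needs checking, because a tight reversible inhibitor can mimic it. She should look for traces that curve upwards, then clear away free compound and see whether an adduct survives high collision energy in native mass spectrometry. Without that, slow bonding is an inference, and incomplete early binding might contribute.

Timing does not transfer reliably between enzymes or analogues, so 12 hours is only a first guess for papain. She should verify that protease and compound survive it, and quote the duration with every conclusion.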